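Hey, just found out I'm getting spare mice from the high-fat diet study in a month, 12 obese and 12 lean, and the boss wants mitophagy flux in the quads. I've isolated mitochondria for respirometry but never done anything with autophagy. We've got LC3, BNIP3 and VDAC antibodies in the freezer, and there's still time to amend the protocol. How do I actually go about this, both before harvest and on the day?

I'd block autophagosome clearance with colchicine and measure LC3-II accumulation in isolated mitochondria. Split each diet into six colchicine and six saline mice, which should detect large differences.

- Amend the protocol now for 0.4 mg/kg intraperitoneally, 48 and 24 hours before harvest. Dosing by total weight may overexpose obese mice, and 0.6 mg/kg can be lethal, so agree on dosing and stopping criteria with the vet, and pilot it if you can.
- Colchicine usually raises muscle LC3-II in fed mice, but not in every lab, so check it against saline in a few extra lean mice first. Include a short, monitored fast during treatment in the amendment as a fallback, though that measures induced rather than basal flux.
- Practice on spare muscle, checking that you can resolve LC3-I and LC3-II on a 15% gel with 0.2 µm PVDF.
- On the day, balance groups across batches and standardize timing and feeding, for example with a four-hour morning fast.
- Snap-freeze one quad for whole lysate and isolate mitochondria from the other immediately. Keep it cold, add protease inhibitors, and omit any trypsin or nagarse, which strips outer membrane proteins. Wash the pellet twice.
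- Blot 15 to 20 µg for LC3, BNIP3 and VDAC. Normalize to VDAC, checking against total protein in case diet changes it.

Flux is colchicine minus saline within each diet, so test the diet-by-drug interaction in a two-way ANOVA. BNIP3 is supporting evidence, since its expression can change independently.

Crude pellets also contain other autophagosomes and lysosomes, so blot for LAMP1 and call the result mitochondria-associated LC3-II flux. Percoll purification strengthens the claim if your yield allows.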